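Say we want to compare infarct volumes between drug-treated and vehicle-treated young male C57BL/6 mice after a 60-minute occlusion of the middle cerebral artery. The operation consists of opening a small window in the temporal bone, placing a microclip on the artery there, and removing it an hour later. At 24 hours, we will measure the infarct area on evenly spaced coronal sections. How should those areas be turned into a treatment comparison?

An infarct forms where blood supply stays too low for too long, so the measured volume depends on which vessels were closed. In filament models, closing the common carotid can add a posterior cerebral artery infarct and roughly double the total. That outcome differs between labs, so filament users should check their own mice for hippocampal and thalamic infarcts.

Here, the only vessel closed is the middle cerebral artery, at the side of the brain. The carotid stays open and nothing passes the origin of the posterior cerebral artery. That extra source of injury is absent, so the ordinary calculation applies.

Each section represents a slab whose thickness is the section spacing, d. A section with infarct area A therefore contributes A × d, and the total is V = d × ΣA. Because swelling enlarges the injured side, take A as the area of the opposite hemisphere minus the surviving area on the operated side.

Keep the surgery as planned, measure V blind to treatment, and report the difference between group means with its confidence interval.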